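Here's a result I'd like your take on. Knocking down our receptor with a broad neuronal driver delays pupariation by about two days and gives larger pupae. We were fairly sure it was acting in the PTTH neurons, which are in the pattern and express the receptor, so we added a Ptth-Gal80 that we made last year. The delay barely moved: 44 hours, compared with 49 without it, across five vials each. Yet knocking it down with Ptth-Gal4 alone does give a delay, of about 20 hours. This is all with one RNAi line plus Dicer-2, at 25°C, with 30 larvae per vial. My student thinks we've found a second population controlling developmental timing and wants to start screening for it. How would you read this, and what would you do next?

I wouldn't screen yet, because my first suspicion is that the homemade Gal80 isn't fully protecting the PTTH neurons. If effects were additive, full protection would leave about 29 hours of delay, and your five-hour change may be vial noise. The smaller Ptth-Gal4 effect could just reflect a weaker driver.

Add Ptth-Gal80 to the Ptth-Gal4 knockdown and see whether the 20-hour delay disappears, though enough Gal80 for one driver may be too little for another. More importantly, combine it with the broad driver and UAS-GFP, stain for PTTH, and check both second and third instars, since early RNAi can outlast Gal4 activity. If suppression is incomplete, try two copies or another insertion. Failing that, the promoter of another gene these neurons express may supply more Gal80. Test such a line the same way, and check which other cells it spares.

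The other concern is an off-target effect, which Dicer-2 can worsen. Repeat with a non-overlapping RNAi, and include the driver with Dicer-2 alone.

If both checks pass, your student is probably right, and the effects needn't add if both populations feed one pathway. I'd confirm by restoring RNAi-resistant receptor only in PTTH neurons, independently of Gal4. Before screening, check the driver for prothoracic gland expression and try phm-Gal4, since reduced ecdysone production there gives the same late, large pupae. Then start with candidates such as the insulin-producing, corazonin and serotonergic neurons, using vials as your replicates.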